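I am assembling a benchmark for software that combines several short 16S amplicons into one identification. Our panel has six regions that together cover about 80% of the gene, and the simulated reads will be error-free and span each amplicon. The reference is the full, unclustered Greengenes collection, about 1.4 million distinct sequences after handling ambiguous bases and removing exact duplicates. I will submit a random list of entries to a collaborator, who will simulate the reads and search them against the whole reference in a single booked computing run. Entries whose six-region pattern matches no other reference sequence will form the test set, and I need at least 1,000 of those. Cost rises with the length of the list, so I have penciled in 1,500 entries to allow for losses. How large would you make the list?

A list of 1,500 needs two thirds of its entries to survive on average, and about 70% for you to be safe. Sampling noise is only around twenty entries, and error-free reads that span each amplicon remove losses from miscalls and assembly. Nearly everything therefore depends on the true fraction of unique patterns.

Covering 80% of the gene does not mean that 80% of entries will be unique. Each entry was kept in the reference because it differs from the others somewhere, but your collaborator will see only the amplified parts. Two entries that differ in a gap between amplicons, or only in where their deposited sequences begin and end, become identical once reduced to reads. Removing exact duplicates does not prevent this. Some entries will also lack a primer site through truncation or mismatch, leaving fewer regions to distinguish them.

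How often will an entry have such a twin? If it had one relative differing at several scattered positions, your panel would almost always separate them. But an unclustered collection of 1.4 million contains great crowds of nearly identical sequences from heavily studied organisms, and a random list draws from those crowds in proportion to their size. An entry must differ from every member, and a single match disqualifies it. In your favor, the amplicons presumably cover most of the variable positions, and even an old sequencing error within one can make an entry unique.

These facts do not fix the yield, and I would not be surprised by either half or three quarters. At half, your list would return about 750 and the booked run would fall short. A list of 3,000 would safely reach your target at yields down to about 36%, and the extra cost seems preferable to losing the run.

I would make it 3,000, as a judgment under real uncertainty. If you can, first extract the six regions from the reference and count identical patterns, which needs no read search, and resize the list to that measured yield.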